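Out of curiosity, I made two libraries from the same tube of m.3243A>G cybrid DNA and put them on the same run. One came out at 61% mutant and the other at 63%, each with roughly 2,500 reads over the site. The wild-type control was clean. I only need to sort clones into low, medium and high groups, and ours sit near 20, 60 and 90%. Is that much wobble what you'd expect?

Yes, that is just what you'd expect from read sampling alone. With 2,500 reads at about 62% mutant, each estimate has a standard error of about 1 percentage point, and the difference between two has a standard error of about 1.4. Duplicates should therefore fall within roughly 3 points of each other 95% of the time, and library preparation can add a little more.

Your groups are 30 to 40 points apart and the control is clean, so one library per clone is plenty. Call this one 62%, put it in the medium group and carry on. Since m.3243A>G levels can drift in culture, freeze a few vials now and measure again around the passage you use for experiments.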